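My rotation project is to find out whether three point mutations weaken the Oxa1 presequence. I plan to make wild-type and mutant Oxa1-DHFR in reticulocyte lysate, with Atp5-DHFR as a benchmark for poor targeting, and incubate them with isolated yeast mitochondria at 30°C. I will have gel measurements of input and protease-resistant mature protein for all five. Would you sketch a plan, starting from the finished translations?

Take all five translations directly into the assay without pretreatment. You may be handed a protocol that precipitates precursors with ammonium sulfate and unfolds them in 8 M urea. That reduces wild-type Oxa1-DHFR import and improves Atp5-DHFR import until your two benchmarks no longer separate. Its effect on your mutants is unknown, so a real defect could go unnoticed.

Use mitochondria containing Tom70 and Tom71, which Oxa1-DHFR needs for full import. Warm 50 µg in import buffer with 2 mM ATP and 2 mM NADH for ten minutes, and make 1% lysate the final addition. Stop at 5 and 15 minutes by tenfold dilution into ice-cold sorbitol buffer. Digest on ice for 30 minutes with 100 µg/ml proteinase K, then add 2 mM PMSF. Normalize each protected mature band to its input, and check that it depends on membrane potential.

Even if a side-by-side test shows that denaturation brightens one mutant's band, reserve that for experiments needing only yield. Judge the mutations from untreated precursors alone.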